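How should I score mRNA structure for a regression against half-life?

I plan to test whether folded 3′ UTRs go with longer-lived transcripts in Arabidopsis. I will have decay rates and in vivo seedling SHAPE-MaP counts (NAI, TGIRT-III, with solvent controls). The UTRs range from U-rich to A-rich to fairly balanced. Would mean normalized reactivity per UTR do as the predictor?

Best answer: That mean could track adenine content as well as folding. In this kind of data, treatment raises the mutation rate less at adenine than at any other base, even though adenine is normally a strong SHAPE responder. An A-rich UTR can therefore score low, and a link between composition and decay could pass for a link with structure. The evidence for the lag is limited, and nobody knows whether it comes from the assay or from real protection.

Go back to the unnormalized counts at well-covered positions and plot cumulative mutation rates by base, treated against solvent. If adenine keeps up, use your mean.

If it falls behind, look at known unpaired, accessible rRNA positions. Adenines that are weak even there point to the assay. Adenines that respond normally there suggest that the quiet ones in your UTRs really are paired or shielded, so don't rescale them.

In either case, recalculate each score from C, G and U and refit. Claim a link with structure if it survives. If it depends on adenines that you haven't shown can respond, leave the claim out.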